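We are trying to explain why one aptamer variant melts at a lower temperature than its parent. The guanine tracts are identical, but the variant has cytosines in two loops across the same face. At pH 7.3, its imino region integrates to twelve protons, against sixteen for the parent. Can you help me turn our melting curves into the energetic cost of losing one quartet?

First establish that a quartet was lost. Those cytosines could form a stacked pair whose protonation exchange hides all four iminos beneath it, and chilling may not recover them. Without reannealing, record the folded variant at several pH values from 4.5 to 9.4, including 5.0 and 5.8. In the fullest spectrum, divide one conformer's Hoogsteen imino area by four times its single-proton area. If that gives four, the aromatic fingerprint and conformer ratios persist, and cyclic H1–H8 NOEs agree, the layer is still there. Your melting difference would then need another explanation.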